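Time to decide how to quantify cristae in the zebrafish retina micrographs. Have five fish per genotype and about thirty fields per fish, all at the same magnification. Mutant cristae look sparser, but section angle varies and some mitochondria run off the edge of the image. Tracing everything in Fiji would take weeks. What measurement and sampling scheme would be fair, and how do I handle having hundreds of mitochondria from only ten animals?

Use stereology to estimate cristae membrane area per mitochondrial volume, and treat each fish as one replicate. Counting grid crossings should take days rather than weeks.

1. Blind the filenames and stick to one cell type and compartment, since rods and cones differ. Take every third field from a random start, giving ten per fish.
2. Overlay a randomly offset square grid in Fiji. Adjust the spacing in a pilot to get about 200 points on mitochondria per fish.
3. Count points on mitochondria (P) and crossings of cristae membranes by both sets of lines (I), scoring both sides of each crista. Sum within each fish. For grid spacing d, surface density is I/(P × d).
4. Include the visible parts of mitochondria at the edges, since this ratio doesn't need whole profiles.
5. Keep oblique profiles, because choosing only crisp ones biases the result, and record the unreadable fraction per fish. Rotate the grid or image randomly. If sections were consistently oriented, report the density as a comparative index.
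6. Compare the five values per genotype with Welch's t-test, plotting every fish and reporting the difference with its confidence interval.

Also compare the sizes of complete profiles, because swelling can make cristae sparser without any membrane loss. If you need results per mitochondrion, use a mixed model with fish as a random effect.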